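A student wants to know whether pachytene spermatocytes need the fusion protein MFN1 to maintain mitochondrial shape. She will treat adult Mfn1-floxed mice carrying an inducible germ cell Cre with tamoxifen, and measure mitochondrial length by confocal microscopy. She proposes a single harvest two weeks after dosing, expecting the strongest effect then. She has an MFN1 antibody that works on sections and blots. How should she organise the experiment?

**1. Would normal mitochondria at two weeks show that MFN1 is dispensable?**

No. She can image only the cells that survive, and those might still contain MFN1. Deleting Hnrnpa2b1 with Ddx4-CreERT2 shows how quickly this can matter. Most spermatocytes lack that protein two days after the last dose, but deficient cells die by apoptosis, chiefly in late pachytene. That stage is almost empty by day 6, and most remaining pachytene cells are protein-positive. If deficient precursors are held up in zygotene, those positive cells would be ones that avoided deletion. Should MFN1 loss have a similar effect, her late images would mostly show cells that have the protein.

**2. What should she do before treating the main cohort?**

She should find the window for her own line, since the day 2 harvest that suits adult Hnrnpa2b1 knockouts need not suit a mitochondrial protein.

First, she collects two or three knockouts and tamoxifen-treated controls on each of days 0, 2, 4 and 6 after the final dose. Second, she stains sections for MFN1, SYCP3 and H1t, and stages the tubules with peanut agglutinin. Third, she counts pachytene cells per tubule, comparing like stages. Fourth, she divides MFN1-negative cells by all cells scored, separately for each meiotic stage. If depletion is still poor on day 6, she continues the series.

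A whole-testis blot cannot replace these counts. Its band can fade either because cells lose MFN1 or because the testis loses cells.

**3. How does she choose the imaging day?**

She needs most pachytene cells to lack MFN1 and enough of them to remain for measurement. Among days meeting both conditions, the earliest leaves least time for deficient cells to disappear. She should harvest the cohort on that day, confirm depletion in each mouse, and compare mitochondria in MFN1-negative pachytene cells with those in stage-matched controls.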